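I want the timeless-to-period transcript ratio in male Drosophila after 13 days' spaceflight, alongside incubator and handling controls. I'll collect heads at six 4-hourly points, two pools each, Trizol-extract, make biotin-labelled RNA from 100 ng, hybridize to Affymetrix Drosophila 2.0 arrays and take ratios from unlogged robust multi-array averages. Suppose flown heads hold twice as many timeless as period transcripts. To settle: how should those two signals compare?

Let's follow two timeless transcripts and one period transcript out of a head. Trizol should recover them about equally. Oligo-dT priming and amplification then favour their 3′ ends, with yields depending on sequence, integrity and polyadenylation site, so some of each gets left behind unequally. Biotin incorporation also depends on base composition.

Next, the fragments meet different sets of 25-base probes. Some bind tightly, while others fold, wash away or compete with unrelated RNA. Robust multi-array averaging corrects background and aligns arrays, but never calibrates one gene's probe set against another's, and unlogging doesn't either.

Our signal ratio is therefore the true ratio multiplied by an unknown response factor. A factor of two would erase the difference, and severalfold differences between probe sets are ordinary. That factor largely cancels when we compare one gene across samples, so platform effects are unlikely to invent a shift in rhythm timing.

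So we cannot expect a 2:1 signal. Timeless could read higher than, equal to or lower than period. Dividing the flown ratio by the time-matched control ratio can estimate a flight-induced change, perhaps somewhat compressed. To obtain the actual transcript ratio, we need RT digital PCR or RT-qPCR on the same RNA, calibrated with quantified RNA standards for both genes.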